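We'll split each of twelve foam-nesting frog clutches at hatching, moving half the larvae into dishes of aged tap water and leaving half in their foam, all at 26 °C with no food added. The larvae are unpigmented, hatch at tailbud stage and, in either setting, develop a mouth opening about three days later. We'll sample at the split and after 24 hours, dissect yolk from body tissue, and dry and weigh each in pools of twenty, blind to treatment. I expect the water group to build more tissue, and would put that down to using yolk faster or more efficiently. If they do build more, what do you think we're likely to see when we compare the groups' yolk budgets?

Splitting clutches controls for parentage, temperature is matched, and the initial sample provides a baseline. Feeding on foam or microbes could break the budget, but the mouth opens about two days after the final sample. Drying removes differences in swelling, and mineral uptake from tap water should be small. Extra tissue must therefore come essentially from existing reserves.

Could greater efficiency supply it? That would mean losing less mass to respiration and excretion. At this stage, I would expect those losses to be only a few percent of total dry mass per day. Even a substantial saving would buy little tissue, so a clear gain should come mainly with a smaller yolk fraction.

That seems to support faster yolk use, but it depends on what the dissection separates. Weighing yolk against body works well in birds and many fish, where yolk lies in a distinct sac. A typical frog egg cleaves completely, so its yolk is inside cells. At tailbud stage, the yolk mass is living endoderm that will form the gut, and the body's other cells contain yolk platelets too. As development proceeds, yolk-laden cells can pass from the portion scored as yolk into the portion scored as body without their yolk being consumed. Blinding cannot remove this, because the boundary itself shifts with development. What matters for the comparison, however, is whether that boundary would move differently in the two groups. They are siblings, split at the same stage, held at the same temperature and sampled only 24 hours later. They also reach mouth opening at about the same time in either setting, which argues against any substantial gap in stage. The dissection should therefore divide both groups in much the same way. Its imprecision makes the absolute efficiency approximate, but gives no good reason to distrust a consistent difference across twelve clutches.

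The budget then has a straightforward reading. Neither group can swallow anything during the experiment, so additional dry tissue must be paid for by drawing more from the yolk, losing less of what is drawn, or both. The samples taken at the split supply the starting masses needed to calculate each quantity within a clutch.

If the water group builds more, I expect it to show greater yolk loss, more tissue gained per unit of yolk lost, or some of each. Greater loss is the likelier main contributor, because there is little respiratory expenditure to save in a single day. I would run the experiment as designed and attribute the extra growth to yolk use, as proposed.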